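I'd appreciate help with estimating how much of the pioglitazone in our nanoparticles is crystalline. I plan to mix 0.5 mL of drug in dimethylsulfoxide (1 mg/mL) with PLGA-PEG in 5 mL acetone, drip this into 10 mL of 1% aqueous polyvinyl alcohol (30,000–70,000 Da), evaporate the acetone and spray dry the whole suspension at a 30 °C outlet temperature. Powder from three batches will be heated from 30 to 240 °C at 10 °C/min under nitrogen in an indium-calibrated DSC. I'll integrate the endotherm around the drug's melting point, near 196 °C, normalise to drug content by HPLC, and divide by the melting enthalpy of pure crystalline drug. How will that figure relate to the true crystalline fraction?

DSC records every transition in a temperature window, and spray drying the whole suspension retains all the polyvinyl alcohol (PVA). Your powder therefore contains about 100 mg of PVA per 0.5 mg of drug. PVA is semicrystalline and melts broadly at roughly 180–230 °C, depending on grade. Even at a modest 20 J/g, it would absorb 2 J, against roughly 0.05 J for fully crystalline drug.

Your figure will mostly measure PVA, probably exceeding 100% even with entirely amorphous pioglitazone. Blank subtraction is too imprecise at that ratio. Wash the particles by centrifugation before drying, remeasure drug content, and establish detectability using drug-free particles spiked with known amounts of crystals.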